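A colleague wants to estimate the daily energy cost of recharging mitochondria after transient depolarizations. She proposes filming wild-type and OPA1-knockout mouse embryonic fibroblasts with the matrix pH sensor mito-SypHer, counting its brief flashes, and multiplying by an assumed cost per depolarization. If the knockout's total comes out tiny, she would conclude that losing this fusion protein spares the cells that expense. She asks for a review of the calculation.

The saving could be illusory. In these fibroblasts, OPA1 knockout removes nearly all detectable pH flashes while depolarizations continue at roughly their normal rate. Labs' findings vary, so she should check her own lines by filming SypHer together with the potential dye TMRM at 20 nM. She should find a few dozen abrupt, reversible TMRM drops per line, then score each for an accompanying flash. Have her report depolarizations per cell per minute alongside the fraction that flash, and base the energy estimate on the TMRM rate.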